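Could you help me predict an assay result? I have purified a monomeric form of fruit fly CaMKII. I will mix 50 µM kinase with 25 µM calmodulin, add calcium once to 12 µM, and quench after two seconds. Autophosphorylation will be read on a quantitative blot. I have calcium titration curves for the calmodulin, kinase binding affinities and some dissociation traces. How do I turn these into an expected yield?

Simulate calcium loading over time. Taking fully loaded calmodulin (CaM4) from your equilibrium curves could overpredict phosphorylation roughly a hundredfold. Calcium is scarce, and the fast N-lobe and slow C-lobe are probably seldom full together.

Write mass-action equations for zero, one or two ions on each lobe, with all nine states either free or kinase-bound. Conserve calcium. Letting only CaM4 bind would lower output severalfold, far too little to cancel the equilibrium error.

In each binding cycle, make kinase strengthen calcium binding by the same factor that calcium strengthens kinase binding. Use your dissociation traces to split that factor between on and off rates. Let bound subunits pair and phosphorylate at about 1 per second with CaM4, and 10 to 20 times slower with one full lobe.

Sample uncertain parameters, including pairing affinity, and rank their partial rank correlations with the two-second yield. Plot free calcium and every state, confirming that total CaM4 never exceeds 3 µM.

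These error sizes come from models alone, so check your fly protein against a measured time course.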